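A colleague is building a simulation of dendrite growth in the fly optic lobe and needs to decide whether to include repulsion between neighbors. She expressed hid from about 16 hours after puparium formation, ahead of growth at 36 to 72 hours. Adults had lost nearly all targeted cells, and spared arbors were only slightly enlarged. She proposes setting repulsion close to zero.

That setting could badly understate repulsion, because the arbors may have grown among lingering neighbors. Removal can take days, with perhaps half the membrane signal remaining near the end of growth. This estimate is tentative, so she should image membrane GFP at 36, 54 and 72 hours, adding a driver active from puparium formation. In matched regions, she should calculate R = mean GFP / mean counterstain, then loss = 1 − mean R(ablated) / mean R(same-stage controls). She should fit repulsion using the driver that clears most during growth while preserving tissue.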